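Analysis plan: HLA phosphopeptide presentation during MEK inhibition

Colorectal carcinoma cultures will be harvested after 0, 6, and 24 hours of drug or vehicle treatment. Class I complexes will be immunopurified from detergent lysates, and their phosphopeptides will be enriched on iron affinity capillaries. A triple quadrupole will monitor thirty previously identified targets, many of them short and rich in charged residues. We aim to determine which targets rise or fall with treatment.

Most laboratories would begin by desalting on C18 and trusting the selectivity of targeted acquisition. However, selecting transitions cannot restore hydrophilic targets lost during washing, or ions suppressed by detergents and polymers that C18 carries forward. We will therefore use hydrophilic interaction (HILIC) cleanup for every harvest.

Lysis buffer will be EDTA-free and contain 100 U/mL Benzonase with 2 mM MgCl₂ so that DNA does not obstruct the capillaries. Phosphopeptide standards will be added before cleanup to track recovery and esterification.

Each tip will hold 10 µL polyhydroxyethyl aspartamide (12–20 µm, 200 Å), packed over glass fiber at 350 × g. Solvent A will be 90% acetonitrile containing 20 mM ammonium formate, pH 3. Tips will receive successive 100 µL rinses of 0.5% formic acid, A, 200 mM ammonium formate, and water, followed by two equilibrations in A.

Dried samples will be reconstituted in 10 µL of 200 mM ammonium formate, diluted with 90 µL acetonitrile, loaded, and washed with 100 µL of A. Two 100 µL portions of 50% acetonitrile/0.2% acetic acid will recover the peptides. Unbuffered formic acid is excluded here because it dislodges proteins. An unenriched aliquot will be scanned for polymers, β2-microglobulin, and peptide abundance to set the enrichment input.

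To block carboxylate binding to iron, eluates will be dried, redried twice from methanol, and esterified in a fume hood. Each of two rounds will use 80 µL anhydrous 3 M methanolic HCl, last only 15 minutes to limit side products, and end with drying. Samples will enter Fe-NTA at 0.5 µL/min in 50 µL of 1:1:1 methanol/acetonitrile/0.01% acetic acid. Transitions will include +14.0157 Da per Asp, Glu, and C-terminus.

Because support for HILIC is limited and comes from total HLA peptides, a spare harvest will first be divided between HILIC and C18 with trifluoroacetic acid.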